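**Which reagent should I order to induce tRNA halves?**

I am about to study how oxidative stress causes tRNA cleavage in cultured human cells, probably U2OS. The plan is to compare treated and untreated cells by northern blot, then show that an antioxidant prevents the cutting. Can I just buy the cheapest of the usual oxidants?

Choosing on price could leave you wrongly concluding that your probe or antioxidant had failed. In U2OS cells, peroxide alone gives little or no cleavage, and arsenite gives cleavage that N-acetylcysteine (NAC) doesn't reduce. Menadione gives cleavage that NAC abolishes.

Not every lab gets the same result, so compare all three in your cells, with and without 5 mM NAC, and monitor survival. Before crediting oxidation, require a non-thiol antioxidant (not ascorbate) to block cleavage as well. For your main treatment, order menadione and start at 100 µM for 2 hours.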